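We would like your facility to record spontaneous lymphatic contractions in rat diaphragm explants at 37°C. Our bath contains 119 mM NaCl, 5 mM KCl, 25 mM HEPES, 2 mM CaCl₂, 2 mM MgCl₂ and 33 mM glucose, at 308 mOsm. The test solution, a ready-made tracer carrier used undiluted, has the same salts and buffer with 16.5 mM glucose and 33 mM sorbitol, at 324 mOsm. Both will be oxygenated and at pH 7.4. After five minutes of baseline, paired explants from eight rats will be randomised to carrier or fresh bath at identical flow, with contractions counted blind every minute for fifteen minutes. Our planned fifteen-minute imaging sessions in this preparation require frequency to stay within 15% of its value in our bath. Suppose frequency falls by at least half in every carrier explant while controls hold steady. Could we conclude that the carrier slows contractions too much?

A fall of at least half is more than three times your limit, so it would take a large artefact to mislead you. Explants can slow as they age in the chamber, and lymphatics respond to changes in flow, but your controls spend the same time there and undergo the same solution change. If they hold steady, neither explains the fall. Pairing and randomisation guard against the weaker vessels all landing in one group, and blind counting keeps expectation out of the numbers. With no real effect, eight pairs would all differ in the same direction only about once in 128 experiments.

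The solutions deserve a closer look. HEPES without bicarbonate can alter intracellular pH, and 2 mM magnesium can damp smooth muscle activity, so your baseline may differ from the frequency in a living rat. However, both are the same in the two arms, and your requirement is defined against this very bath. Oxygenation and pH also match, and 16.5 mM glucose is still ample fuel.

Sorbitol enters cells poorly, so it draws water from them, and the carrier is 16 mOsm more concentrated overall. A rise of about 5% could plausibly affect the pacemaking cells, and your design cannot separate that from the lower glucose or some other action of sorbitol. Would separating them change your decision? You will use the carrier undiluted, so every one of those differences will be present during imaging. An osmotically matched control would help explain the slowing, but it would spend tissue without changing whether this product passes. Your fifteen-minute exposure also matches the intended session, so any later recovery would come too late to help.

So yes, with that result you could confidently conclude that the carrier, as supplied, slows contractions too much for these sessions, though you could not name the responsible ingredient. We can run the experiment as you have designed it, with both solutions reaching the chamber at 37°C.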